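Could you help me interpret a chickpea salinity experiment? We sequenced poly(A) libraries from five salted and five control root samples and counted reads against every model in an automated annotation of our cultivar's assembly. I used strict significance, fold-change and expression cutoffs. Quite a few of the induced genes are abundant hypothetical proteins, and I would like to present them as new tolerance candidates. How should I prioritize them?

First establish that they encode proteins. Annotations can list ribosomal DNA segments as genes, as soybean Wm82.a2 does dozens of times. If yours does, extra residual rRNA in salted roots could make them all look induced. Strict cutoffs won't help, because the read difference can be large and consistent.

1. Search all transcripts against nuclear, plastid and mitochondrial rRNAs. Flag matches from roughly 90% identity over 100 bases, inspecting borderline ones. This step matters most.
2. Recount induced and repressed genes, showing flagged models separately. They can account for a quarter or more of one direction.
3. Calculate f, rRNA reads divided by total reads, for each library, despite the poly(A) selection. Relative to mRNA, flagged models should shift by about the salt-to-control ratio of f/(1−f).
4. Drop those models and repeat normalization and testing. Rank the survivors, treating cautiously any that follow f within a treatment.

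The evidence is limited and comes from soybean, so let your own search decide whether it applies. Claiming that salt changes rRNA itself would require an independent assay on unselected RNA.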